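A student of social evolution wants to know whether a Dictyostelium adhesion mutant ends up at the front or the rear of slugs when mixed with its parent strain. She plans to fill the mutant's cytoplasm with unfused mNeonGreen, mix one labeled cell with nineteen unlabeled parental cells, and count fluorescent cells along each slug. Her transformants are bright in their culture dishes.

**1. Can she trust this label for the count?**

She cannot trust it yet. Unfused mNeonGreen has an exposed C-terminus, and in that form it can go largely dark between growth and the slug stage. She could miss most mutant cells, and the few still visible would look like the sparse labeling she intended.

**2. What should she use?**

Because the marker stands alone, she should express Achilles, excite it at 488 nm and collect through a GFP emission filter. The coaA promoter gives more even slug expression than act15, but changing the promoter will not save mNeonGreen. If she were tagging a protein that tolerated it, she could instead put mNeonGreen ahead of that protein.

**3. What should she verify before mixing strains?**

The fading has not appeared consistently across labs, so she should test both markers in her mutant with matched vector, promoter and imaging settings. Using about ten undiluted slugs per marker, she should sample front and rear, subtract background, and divide median slug intensity by median growing-cell intensity. A ratio far below that of Achilles counts against mNeonGreen.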